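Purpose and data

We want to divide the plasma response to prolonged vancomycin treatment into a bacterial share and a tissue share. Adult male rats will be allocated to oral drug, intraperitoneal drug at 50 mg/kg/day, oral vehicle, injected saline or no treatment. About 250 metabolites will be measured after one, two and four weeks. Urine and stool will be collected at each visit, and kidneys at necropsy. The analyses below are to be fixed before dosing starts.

The central decision is whether the injected rats can represent the tissue share. Taking oral minus injected assumes that their bacteria are unaffected. Yet intraperitoneal vancomycin can reduce secondary bile acids and hippuric acid too, so subtraction could erase part of the bacterial share. The evidence is limited, and delivery through bile is unproven, so we will check directly.

1. Standardize fasting and bleed times, and size groups from pilot variance, because cholic acid can vary a thousandfold among controls.
2. Quantify stool vancomycin and community composition for both routes. Stable composition alone will not establish sparing.
3. Compute log10(value / concurrent untreated median). Fit treatment and day as fixed effects and rat as random, contrasting each arm with its vehicle.
4. Cluster the t-values of responsive metabolites by Ward's method. If the routes group together and several secondary bile acids fall at repeated visits, abandon subtraction.
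5. Take increased taurine-conjugated primary bile acids as the more selective evidence of gut exposure. Their failure to increase will not override step 4.
6. Review kidney injury markers before interpreting hippuric acid. We expect it to decline by both routes, but it also depends on host glycine conjugation and renal handling.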